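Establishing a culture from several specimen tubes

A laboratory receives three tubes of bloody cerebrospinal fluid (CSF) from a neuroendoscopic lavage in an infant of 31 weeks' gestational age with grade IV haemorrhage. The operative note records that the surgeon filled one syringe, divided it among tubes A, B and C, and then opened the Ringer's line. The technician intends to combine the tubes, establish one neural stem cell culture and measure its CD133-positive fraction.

Combining specimens is a concern when some contain irrigation fluid. Cultures grown from lavage have, on average, less than half the CD133-positive share of those grown from the initial CSF, so lavage is kept out of the main culture. Here, all three tubes came from one syringe filled before irrigation. They are portions of the same undiluted first draw, and the technician should combine them as planned.

1. Pool the tubes promptly and record the specimen as initial CSF.
2. Pellet the cells at 370 × g for 10 minutes. There is no need to remove erythrocytes.
3. Take up the pellet in DMEM/F12 supplemented with N2, B27, nonessential amino acids, antibiotics, heparin (2 µg/mL), EGF (20 ng/mL), FGF2 (20 ng/mL) and LIF (10 ng/mL).
4. Transfer the suspension to vessels coated with Matrigel or poly-L-ornithine/laminin. The best initial density is unknown, so a laboratory new to the work should try more than one.
5. Renew the medium after 24–48 hours, by which time small cell clusters should be visible against a dense background of red cells.
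6. Seed later passages at 12,000 cells/cm². The population should double about every four days.
7. Perform flow cytometry at passage 3. A typical culture is around 60% CD133-positive and lacks CD45. CD34 staining alone does not imply contamination with blood cells.
8. Confirm identity by staining for SOX2, nestin and NKX2.1, which most cells should express, and for PAX6, which should be scarce.

Further passaging is unlikely to raise the CD133 fraction, so magnetic sorting after expansion is the route to greater purity. These expectations come from limited experience and vary considerably between donors, which is why each culture is measured. A low value in this case would give no reason to blame the pooling, since every tube held the same fluid.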